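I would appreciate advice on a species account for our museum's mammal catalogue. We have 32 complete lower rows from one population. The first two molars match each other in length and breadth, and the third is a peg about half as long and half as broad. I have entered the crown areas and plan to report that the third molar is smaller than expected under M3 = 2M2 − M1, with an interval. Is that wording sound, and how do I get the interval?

Your wording is sound. A verdict like this needs qualifying when widths and lengths pull in different directions, as when a short but broad second molar lowers the expected length while keeping the expected area high. A third molar can then be too large by one measure and too small by the other.

In your animals, the first two molars match in both dimensions, so the expected third molar is simply another tooth of their size. A peg half as long and half as broad has about half the expected length and a quarter of the expected area. The choice of measure cannot change the direction.

Carry on with the areas you have entered. Find D = (M3 − 2M2 + M1)/M1 for each specimen, resample the 32 values with replacement a few thousand times, and take the 2.5th and 97.5th percentiles of the resampled means. Report that the third molar is smaller than predicted, and label the figure as an area deviation. Leave out variance tests, which call for at least 40–50 complete rows.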